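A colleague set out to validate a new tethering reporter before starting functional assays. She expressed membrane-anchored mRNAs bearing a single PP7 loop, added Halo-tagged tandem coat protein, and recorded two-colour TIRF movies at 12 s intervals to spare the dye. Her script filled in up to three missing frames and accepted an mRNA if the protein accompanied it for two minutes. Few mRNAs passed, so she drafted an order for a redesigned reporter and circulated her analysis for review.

The order should wait, because a working reporter would also fail this test. Tandem PP7 coat protein binds tightly in vitro, but in cells it typically leaves a loop after three or four seconds and is later replaced. Her accepted tracks probably consist of unrelated molecules joined by the script, and most real visits fell between frames.

She should rescore tethering from new movies, using roughly 100 nM ligand and a frame every 2 s for 5 min. One colocalisation of 8 s or more qualifies an mRNA. In cells with more than 15 mRNAs, about half should qualify, while a loopless control should give almost none.

If she also wants residence time, she needs a second acquisition with roughly 1 nM ligand and 100 ms exposures about 0.3 s apart. She should drop the duration filter, keep gap filling minimal and fit the on-time distribution. The expected timescale has a narrow evidence base, so her own fit matters. If raising laser power leaves dwell similar and weakening the loop shortens it, spots vanishing from visible RNAs can be counted as departures.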